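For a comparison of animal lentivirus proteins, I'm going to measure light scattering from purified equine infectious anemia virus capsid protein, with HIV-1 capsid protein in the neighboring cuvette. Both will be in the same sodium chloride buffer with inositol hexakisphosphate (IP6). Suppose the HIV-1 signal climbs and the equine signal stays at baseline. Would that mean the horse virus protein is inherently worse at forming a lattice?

It would only show no detectable assembly in that buffer. HIV-2 GL-AN capsid protein can look equally inert in NaCl with IP6, yet starts assembling within minutes when the salt is about 1 M glutamate. Laboratories' results on that are mixed, and whether my equine protein shares the preference needs checking.

I'll give portions of one batch 1 M sodium glutamate, 1 M NaCl or 3 M NaCl, changing nothing else, and follow 350 nm absorbance. Electron microscopy will separate lattices from clumps. If any portion forms ordered particles, I'll report that its assembly depends on the conditions.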